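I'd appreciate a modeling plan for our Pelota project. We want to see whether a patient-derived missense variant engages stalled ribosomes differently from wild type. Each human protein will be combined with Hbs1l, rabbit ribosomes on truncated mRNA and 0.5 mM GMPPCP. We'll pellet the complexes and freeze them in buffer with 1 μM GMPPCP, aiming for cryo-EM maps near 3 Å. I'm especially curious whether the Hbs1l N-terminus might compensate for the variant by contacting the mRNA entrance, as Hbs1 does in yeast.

Treat GMPPCP as a candidate for any compact density at the latch. Experience here amounts to anecdote, but this preparation can give GMPPCP-like density between h18, h34 and uS3 despite the dilute final buffer. You could mistake that for compensation. The yeast contact is absent from maps of the ordinary mammalian complex.

1. Trace Pelota's β3′-β4′ loop in both maps, since it occupies part of the channel.
2. List all ingredients at their highest levels, with GMPPCP at 0.5 mM.
3. Fit the nucleotide to compact leftovers first. Build Hbs1l there if you see a protein fold or continuity with its chain.
4. Compare any available vacant-channel maps made with and without GMPPCP, matching resolution and bound factors, because a co-purified nucleotide could fit too. Your wild-type sample also contains GMPPCP, so it cannot provide this control.

Collect a nucleotide-substituted dataset only if your conclusion about the variant depends on this site. Simply omitting GMPPCP could lose Hbs1l.

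If the nucleotide fits badly or the density remains without it, explore alternatives or build nothing. Otherwise, call it a probable reconstitution artifact, state the assembly concentration, and base no disease mechanism on it.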